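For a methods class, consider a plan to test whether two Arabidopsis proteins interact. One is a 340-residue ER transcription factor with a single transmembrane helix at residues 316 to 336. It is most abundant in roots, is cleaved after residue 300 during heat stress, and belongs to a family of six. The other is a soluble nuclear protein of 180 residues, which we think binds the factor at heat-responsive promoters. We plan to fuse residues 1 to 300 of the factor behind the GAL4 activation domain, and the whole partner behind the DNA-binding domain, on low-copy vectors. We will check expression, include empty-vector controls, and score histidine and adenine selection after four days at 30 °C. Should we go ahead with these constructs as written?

My first thought is that an ER membrane protein is a poor fit for a GAL4 two-hybrid assay, because the fusions must reach the nucleus. But the helix lies at residues 316 to 336, and the construct stops at 300. The anchor is gone, so that objection falls away.

Could the truncation remove the binding site? The proposed interaction happens at promoters, where the factor would be present as its cleaved form. Residues 1 to 300 are exactly that form, so I am testing the relevant protein. For the same reason, I don't need yeast to carry out the cleavage or to experience heat stress, and 30 °C is appropriate.

Next I wonder about self-activation, since a transcription factor may have its own activation region. That would be troublesome on the DNA-binding domain, but here it is fused to the activation domain, which is the sensible orientation. The partner could still activate the reporters alone, and the planned empty-vector controls would show that.

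Might low-copy vectors give too little protein? Expression is being checked, and modest levels help limit toxicity and spurious growth. Adenine selection is stringent, but scoring histidine as well gives a weaker interaction a chance to appear, and four days is a reasonable interval.

Root abundance doesn't matter when I express both proteins in yeast. The five relatives bear on whether binding is specific to this family member, which is a separate question from whether this pair binds. Binding might require a plant-specific modification or promoter DNA, but nothing stated points to that. It limits what a negative result would mean without suggesting better constructs.

I would go ahead with the constructs as written. If the proteins bind each other directly, I expect the pair to grow under selection while the empty-vector combinations do not. I am confident that the design is a sound test, though I can't tell from these facts whether the interaction is real.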